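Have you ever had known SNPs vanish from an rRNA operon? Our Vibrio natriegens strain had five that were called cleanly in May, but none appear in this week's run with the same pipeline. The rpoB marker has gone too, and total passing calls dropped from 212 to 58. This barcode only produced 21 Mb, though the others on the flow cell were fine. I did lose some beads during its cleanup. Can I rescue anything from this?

Your SNPs have almost certainly dropped out through low coverage. Spread over a genome of about 5.2 Mb, 21 Mb gives only 4x, so most sites will fail depth or quality filters. That also explains rpoB and the fall in total calls. The rRNA sites are especially vulnerable because V. natriegens has about eleven similar operons, and only reads reaching unique flanking sequence map confidently. With the other barcodes fine, the bead loss is the likely cause.

You can probably rescue an identity check, though not a complete variant list.

1. Open the BAM in IGV at rpoB and the five rRNA positions. A few reads carrying the expected alleles are reassuring, while no coverage tells you nothing.
2. Check all 212 May positions with bcftools mpileup, without your usual filters. If nearly all covered sites carry the May allele, it is consistent with your strain. Consistent reference alleles would instead suggest a sample mix-up.
3. Look at the unclassified reads. If there are many and you required barcodes at both ends, demultiplex again allowing one end. Expect a modest gain at best.
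4. For a full call set, prepare this sample again from leftover DNA and aim for 200 to 260 Mb, or 40 to 50x. A washed flow cell may do if enough pores remain, preferably with a fresh barcode. Reloading the same pool is inefficient because this sample will still be underrepresented.

You can merge this week's reads with the repeat if they come from the same DNA, but keep May's separate, since they would mask any changes. If only those six markers matter, PCR and Sanger sequencing are cheaper, with one primer outside the rRNA operon to make it copy specific.

Next time, leave a few microlitres behind when removing supernatant, and return any aspirated beads to the tube to settle again. A pipeline warning below 20x would catch this before anyone reads the calls.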